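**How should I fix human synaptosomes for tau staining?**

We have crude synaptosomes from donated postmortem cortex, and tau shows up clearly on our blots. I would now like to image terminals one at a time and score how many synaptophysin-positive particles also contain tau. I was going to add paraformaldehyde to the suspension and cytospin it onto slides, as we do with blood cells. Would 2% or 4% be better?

**Best answer:** Use neither. Formaldehyde sticks suspended synaptosomes together, even with short, chilled, quenched fixation, so one particle's tau gets credited to another. Fix in PBS with 2–2.5 mM EGS, ethylene glycol bis(succinimidyl succinate), for 10 minutes and stop with glycine. Skip the cytospin, since their negative charge holds them on polylysine-coated slides.

Spins and delays aggregate even unfixed terminals, so limit both, and check for VGLUT1/VGAT double positives, which should be rare, before scoring tau. The evidence for EGS is qualitative and from mice, so compare dispersion with an unfixed aliquot.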